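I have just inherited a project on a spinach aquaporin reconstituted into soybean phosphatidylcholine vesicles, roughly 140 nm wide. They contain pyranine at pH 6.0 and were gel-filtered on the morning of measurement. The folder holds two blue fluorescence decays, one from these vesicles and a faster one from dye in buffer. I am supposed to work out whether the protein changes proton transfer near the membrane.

I cannot blame the protein yet. Simply trapping pyranine in phosphatidylcholine vesicles can lower its rate from around 9 to around 5 ns⁻¹. The lumen looks roomy, but arguing from volume assumes evenly spread dye, and the surrounding lipid probably holds some of it.

So my missing sample is protein-free vesicles with the same lipid, size, loading and buffer. Support for that round figure is slim, and soybean lipid may differ, so I must measure it.

I'll filter both preparations right before use, excite at 400 nm and detect at 450 nm. Free dye and unfiltered vesicles will show me how external dye hides the slowdown. Unequal leakage could otherwise masquerade as a protein effect.

I'll fit the early decays with the instrument response, letting the rate move from 5 ns⁻¹ within 2–12 ns⁻¹, and compare the two vesicle preparations. The recombination tails get separate treatment.

Would matching rates rule out a surface effect? They would not, because trapped dye can stay unchanged while interfacial transfer changes severalfold. For that question I need lipid-tethered pyranine, with and without aquaporin.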